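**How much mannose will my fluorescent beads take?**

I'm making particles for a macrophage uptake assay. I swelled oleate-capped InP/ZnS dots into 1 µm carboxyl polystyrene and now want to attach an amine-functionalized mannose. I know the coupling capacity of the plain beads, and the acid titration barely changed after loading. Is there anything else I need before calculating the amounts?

Measure capacity again on the loaded beads, using a reporter you can couple and then release. Oleate-capped dots gather at the surface and can leave only a third of the usable carboxyls, even when titration holds steady. Your material's loss may differ.

Couple saturating N-APPA using EDC/sulfo-NHS, wash, and cleave with 4 mM TCEP for 45 minutes. Pellet, wash twice and read the pooled supernatants at 343 nm. Capacity in nmol/mg is 10⁶ × blank-corrected absorbance × mL/(8,000 × path in cm × mg beads). Include plain beads and no-EDC controls.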